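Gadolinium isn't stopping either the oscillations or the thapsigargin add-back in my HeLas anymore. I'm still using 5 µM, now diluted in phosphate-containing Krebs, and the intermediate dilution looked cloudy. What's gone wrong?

Your gadolinium has almost certainly precipitated as gadolinium phosphate, which explains the cloudiness and leaves very little free to block entry. Bicarbonate causes similar trouble.

Discard that dilution and use a saline containing 140 mM NaCl, 5 mM KCl, 1 mM magnesium chloride, 2 mM calcium chloride, 10 mM glucose and 10 mM HEPES at pH 7.4, omitting calcium for store depletion. Dilute fresh from 10 mM gadolinium chloride in water, and flush the Krebs from your lines. Keep EGTA and BSA out too, since both bind gadolinium.

Repeat the thapsigargin add-back with and without 5 µM gadolinium, applied a few minutes before calcium. Entry should be nearly abolished, although early agonist-evoked spikes can persist through store release. If you need Krebs, pretreat with 10 µM GSK-7975A instead.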